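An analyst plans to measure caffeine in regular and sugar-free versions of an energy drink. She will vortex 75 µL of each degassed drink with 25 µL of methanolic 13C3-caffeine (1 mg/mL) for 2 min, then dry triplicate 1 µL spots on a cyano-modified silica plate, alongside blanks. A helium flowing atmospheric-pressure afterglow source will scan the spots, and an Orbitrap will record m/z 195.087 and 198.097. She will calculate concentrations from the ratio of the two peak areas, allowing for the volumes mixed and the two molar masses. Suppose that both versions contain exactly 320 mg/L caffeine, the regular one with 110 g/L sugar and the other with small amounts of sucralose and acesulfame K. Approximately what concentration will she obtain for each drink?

Each mixture contains 24 µg of caffeine from the drink (75 µL at 0.320 µg/µL) and 25 µg of labelled standard. With molar masses of 194.2 and 197.2 g/mol, these amounts are 0.1236 and 0.1268 µmol, so the expected area ratio of m/z 195.087 to 198.097 is about 0.975.

The regular drink leaves roughly 80 µg of sugar in each spot, against only 0.24 µg of caffeine. This could well hinder desorption or compete for protons, making its signals weaker than those of the sugar-free drink. To bias the concentration, however, it would have to affect the two forms of caffeine differently. They are thoroughly mixed in solution before spotting, dry into the same residue, and have practically identical volatility and proton affinity. Any suppression therefore reduces both signals by the same factor and cancels in the ratio, as do differences in spot size. The same holds for the much smaller amounts of sweetener. About 240 ng of caffeine per spot should leave ample signal even with substantial suppression, and the Orbitrap's mass resolution separates these ions from typical sugar fragments.

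Her calculation is then 0.975 × (194.2/197.2) × (25/75) × 1,000 mg/L. She will obtain approximately 320 mg/L for both the regular and the sugar-free drink, within ordinary pipetting and measurement scatter.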